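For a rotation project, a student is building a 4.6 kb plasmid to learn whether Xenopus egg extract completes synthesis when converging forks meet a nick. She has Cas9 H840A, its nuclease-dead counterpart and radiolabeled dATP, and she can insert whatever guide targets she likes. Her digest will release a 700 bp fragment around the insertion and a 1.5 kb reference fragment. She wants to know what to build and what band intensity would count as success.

Every collapse leaves one daughter intact, so it can remove at most half of that plasmid's signal. With a collapsed fraction f, linear molecules make up f/2 of early undigested monomers. Hence f = 2L/(L + C), where L and C are linear and circular signals, and the no-repair baseline is 1 − f/2.

Suppose f is 0.4. Her 700 bp to 1.5 kb ratio, divided by the nuclease-dead ratio, would be 0.80 without repair and 1.00 with full repair, assuming equal replication.

Doubling f with five tandem targets would lower the baseline to 0.60, apparently doubling her window. But such an array can suppress completion, probably through persistent Cas9 binding, leaving a competent extract at baseline.

She should therefore insert one target, add nickase for licensing's last ten minutes, and compare each of about six replicates with its own baseline. Two-hour samples need phenol–chloroform extraction to retain large products. Single-target measurements are variable, so before accepting a negative she should try purified, Nb.BsmI-nicked circles with Tet repressor bound beside each nick to inhibit ligation.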